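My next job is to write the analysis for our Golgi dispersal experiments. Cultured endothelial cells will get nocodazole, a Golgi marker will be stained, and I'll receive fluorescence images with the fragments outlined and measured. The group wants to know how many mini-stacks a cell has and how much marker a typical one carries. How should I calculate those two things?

Ordinarily I'd count the outlines and average their intensities, but that assumes one stack per outline. Endothelial cells given nocodazole can have paired mini-stacks alongside single ones. With a paired fraction f, I'd have 1 + f stacks per outline, so my count would be low and my amount per stack high.

I can't look f up. It hasn't been pinned down, it may depend on cells and regimen, and the picture varies from lab to lab. My baseline output will be per object, and anything beyond that has to come from our own samples.

First I'll need bead images to tell me how much the optics stretch things. Then I'll put every object on an unbinned plot of length versus integrated intensity. A separate cluster at around twice both values would hint at pairs. I'd still need super-resolution or electron microscopy on some of them, because large singles could land there too. A lone narrow cluster, shown to be singles, would let me use the plain counts. A wide, unbroken spread would leave me reporting objects or counting resolved stacks.

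If we do see true pairs, my first attempt will be to assign n = max(1, round(L/l)), with L the object's length and l the length of one stack. I'll begin at 0.6 μm and calibrate l here. I must round to the nearest whole number, since rounding upward from a median-sized unit would promote about half my singles. The sum of n estimates a cell's stacks, and its total object signal over that sum estimates the marker in each.

Nobody has established how accurate that is, and misreading big singles would drag the amount down. I'll cross-check against single-sized objects only, shift l and the segmentation threshold, and state our pair fraction.

I'll write the per-object output now and add per-stack output only once the higher-resolution images support it.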